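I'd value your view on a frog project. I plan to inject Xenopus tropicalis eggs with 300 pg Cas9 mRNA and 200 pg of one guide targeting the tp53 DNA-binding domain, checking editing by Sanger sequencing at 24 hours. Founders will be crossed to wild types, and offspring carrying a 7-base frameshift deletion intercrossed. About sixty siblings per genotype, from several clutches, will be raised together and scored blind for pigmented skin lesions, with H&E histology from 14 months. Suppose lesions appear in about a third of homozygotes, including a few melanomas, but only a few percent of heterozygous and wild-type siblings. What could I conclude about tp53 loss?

Cas9 and its guide can cut sites other than tp53, and such mutations could be inherited. To explain this result, however, a second mutation would have to track with tp53 homozygosity through an outcross and an intercross. An unlinked mutation would be distributed similarly among all three sibling genotypes and raise lesions in each. Only a closely linked recessive variant would mimic the pattern. That requires a hit near tp53, on the same chromosome copy, that itself causes pigmented tumours, which is much less likely than an effect of disabling a major tumour suppressor.

Injection injury, RNA toxicity and mosaicism affect the founders, whereas the scored frogs are two generations removed and carry a defined allele. Water, food, lighting and tank abrasion might provoke skin lesions, but siblings raised together share them. Such exposures could influence how many homozygotes develop lesions without creating the genotype difference.

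The deletion itself could leave a truncated protein as well as removing normal p53. A frameshift within the DNA-binding domain should destroy DNA binding and eliminate the downstream tetramerisation domain, making interference with normal p53 unlikely. The similarity of heterozygotes to wild types fits simple loss of function.

The result would therefore support the conclusion that homozygous tp53 loss of function strongly predisposes X. tropicalis to pigmented skin lesions, some of which are melanomas. Roughly twenty affected animals out of sixty, against about two in each sibling group, is a large effect. The one-third figure applies to lesions overall, while the few melanomas give only a loose estimate of malignant risk. Penetrance is incomplete at this age, consistent with a need for further events, and one intact copy appears largely protective over the period observed. A second independent allele would address the remote linkage possibility, but the conclusion is reasonable without it.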